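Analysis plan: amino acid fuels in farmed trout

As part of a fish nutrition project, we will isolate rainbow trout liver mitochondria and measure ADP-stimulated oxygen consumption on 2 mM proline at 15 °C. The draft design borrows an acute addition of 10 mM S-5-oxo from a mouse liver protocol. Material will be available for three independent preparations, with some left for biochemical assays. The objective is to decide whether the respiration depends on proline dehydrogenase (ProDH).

Both the species and the proline concentration differ from those for which S-5-oxo is known to work. Even in isolated mouse mitochondria on 5 mM proline, a 10 mM dose inhibits liver respiration without detectably affecting kidney, although both rely on ProDH. The cause is unknown, and a similar false negative is a risk in trout. Tetrahydro-2-furoic acid (THFA) works in both mouse tissues and will be our starting inhibitor, but it too needs checking in fish.

1. We will use our working proline concentration and temperature with 2 mM ADP. We will omit glutamate plus malate, which can mask the signal, and succinate, which can act synergistically with proline.
2. In each of the three preparations, we will compare vehicle, 10 mM S-5-oxo and THFA titrated to 10 mM, all from fresh, pH-matched stocks.
3. Each treatment will be repeated on succinate alone to reveal nonspecific inhibition.
4. If both compounds strongly inhibit proline respiration and spare succinate respiration, either may be used. If only THFA does, negative S-5-oxo results will be disregarded. If neither does, we will assay ProDH directly.
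5. For that assay, we will incubate 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C, with and without inhibitor.
6. We will stop the reaction with 10% trichloroacetic acid (half the final volume) and fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol (one-tenth the final volume). After 30 minutes, we will read absorbance at 440 nm against a proline-free blank.

THFA at 10 mM can remove most activity, as it does in mouse preparations. Because this recipe is warmer and richer in proline than our chambers, we will confirm any blockade at 15 °C and 2 mM proline. Unchanged respiration will count against ProDH dependence only if that blockade is nearly complete. Otherwise, we will report the question as unresolved.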